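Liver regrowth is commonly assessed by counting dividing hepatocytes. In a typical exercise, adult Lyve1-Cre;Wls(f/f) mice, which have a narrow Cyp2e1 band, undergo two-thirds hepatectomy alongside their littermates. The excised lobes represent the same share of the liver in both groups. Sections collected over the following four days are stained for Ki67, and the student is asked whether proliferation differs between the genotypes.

These counts arise as the remaining hepatocytes divide to replace lost tissue, so a fair comparison requires a similar initial loss. That condition can fail with a single dose of CCl4, which needs metabolic activation: mice already lacking endothelial Wls may show no injury despite residual Cyp2e1. Here the surgeon removed an equal fraction from both groups, and Cyp2e1 played no part in that loss. Proceed normally. Calculate the percentage of Ki67-positive hepatocytes in each mouse, and compare the genotypes at each time point.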